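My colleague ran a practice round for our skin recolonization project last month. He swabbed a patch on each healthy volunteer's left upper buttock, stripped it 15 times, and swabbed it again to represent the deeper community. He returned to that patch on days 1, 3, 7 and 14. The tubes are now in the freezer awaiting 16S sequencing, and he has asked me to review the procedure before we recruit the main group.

The deep sample is the main weakness. At this site, roughly 15 strips leave no detectable bacterial DNA, so any reads may be mostly contaminants and make recovery look poor. He should check those extracts against blanks by qPCR before sequencing. If they fail, he has only a surface comparison, which can understate recovery.

For the main group, he should keep 15 strips for the injury but take the deep baseline at about 10. The right buttock should carry three separate patches, stripped 0, 5 and 10 times and each swabbed immediately. The left should carry four wounds made without prior swabbing, with a new one sampled at every visit. Reusing a patch risks wiping away the regrowth he wants to measure.

He can then report weighted UniFrac distances to both the surface and deep baselines within each person.

These depths rest on thin evidence, and experience elsewhere is mixed. Before recruiting, he should test all four strip counts by qPCR and choose the deepest that reliably exceeds air-exposed swabs.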